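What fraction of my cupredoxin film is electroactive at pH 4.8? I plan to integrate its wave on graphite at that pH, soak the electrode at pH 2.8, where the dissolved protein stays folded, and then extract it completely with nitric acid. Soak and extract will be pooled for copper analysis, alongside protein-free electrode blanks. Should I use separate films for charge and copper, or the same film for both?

Best answer: Background copper is the obvious worry, but your blanks account for it.

You are also taking a surface-bound protein into conditions that it is only known to tolerate when dissolved. That can inactivate a film permanently, probably by distorting it, and would spoil any later voltammetry.

However, your last scan comes before the acid. Afterwards you only count copper atoms, which register equally whether the protein was intact or deformed. Any copper released during the soak ends up in the pool too.

Use the same film, which removes differences in loading from the ratio. Divide the baseline-subtracted charge of one peak by the Faraday constant, at one electron per copper, and divide that by the blank-corrected moles of copper.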